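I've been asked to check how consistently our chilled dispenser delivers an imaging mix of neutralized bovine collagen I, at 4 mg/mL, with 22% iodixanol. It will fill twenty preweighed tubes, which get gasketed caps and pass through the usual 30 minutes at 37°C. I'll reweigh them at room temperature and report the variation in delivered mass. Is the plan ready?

Evaporation would be the obvious concern, but the tubes are sealed. What catches my eye is an additive present in great excess, which can make otherwise trivial interactions strong enough to obstruct assembly. Iodixanol does that to collagen: even 3% can prevent gelation until it is removed. Anyone wanting a gel should set it before adding iodixanol, or crosslink it covalently.

So these samples will very likely stay liquid. To mislead me, though, that would have to change what I'm measuring. Dispensing is finished before warming begins, nothing is poured off, and a closed tube weighs the same whether its contents set or not.

I'll run it as written and report the mean mass and coefficient of variation.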